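Near-normal development in a zebrafish embryo given dorsomorphin dihydrochloride might suggest that the drug's target, BMP signalling, hardly matters. But the water-dissolved inhibitor reportedly acts much more strongly once the egg envelope is removed. The envelope probably keeps it out, although this is untested.

A nutrient can fail as a drug does. Vibrio natriegens mutants unable to make diaminopimelate, needed for the bacterial wall, cannot be recovered even on medium containing it, possibly for lack of import. Bathing a cell in something does not guarantee delivery.

Worked case.

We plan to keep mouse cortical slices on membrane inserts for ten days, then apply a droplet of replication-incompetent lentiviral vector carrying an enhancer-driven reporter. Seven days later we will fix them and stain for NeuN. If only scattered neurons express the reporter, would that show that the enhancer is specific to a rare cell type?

The vector, like the drug and nutrient, starts outside a possible barrier, here the tissue's hyaluronan-rich matrix. Sparse delivery could make a broadly active enhancer look selective. Matrix cannot be slipped off like an envelope, but it can be loosened in place.

In dissociated rat cortical cultures, where it appears to limit entry, hyaluronidase raises transduction without measurably increasing death. Slices need their own test. Apply a broadly expressed control reporter with 0, 10 or 30 U/mL fresh enzyme, leave for at least 48 hours, and assess neuronal labelling and death after a week. If coverage rises without injury, use that dose for the enhancer vector.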